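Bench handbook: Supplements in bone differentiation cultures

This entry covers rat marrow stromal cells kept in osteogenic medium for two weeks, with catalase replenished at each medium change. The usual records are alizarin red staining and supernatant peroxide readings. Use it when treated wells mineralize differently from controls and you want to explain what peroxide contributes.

Two weeks gives cells time to change their oxidant production. Prolonged catalase can raise the intracellular signal in dendritic cells, although evidence is limited and stromal cells may differ.

1. Measure medium peroxide and background-subtracted CellROX in the same cultures, because they can move in opposite directions.
2. Add vehicle or MitoQ to cultures with and without catalase, at a nontoxic dose that lowers CellROX, because fluorescence alone cannot show cause.
3. Compare mineralization. Reversal of catalase's effect implicates increased intracellular oxidants, whereas mimicry or enhancement suggests their loss.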